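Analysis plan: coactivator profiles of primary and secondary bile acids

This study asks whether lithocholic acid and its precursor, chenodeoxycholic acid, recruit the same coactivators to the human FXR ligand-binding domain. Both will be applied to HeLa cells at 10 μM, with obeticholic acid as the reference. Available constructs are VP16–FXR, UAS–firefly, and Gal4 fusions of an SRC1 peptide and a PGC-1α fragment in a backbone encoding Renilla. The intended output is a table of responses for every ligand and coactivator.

**Main design decision.** An RXRα expression plasmid, free of Gal4 and VP16, will be added to these constructs. Tethering through Gal4 does not necessarily relieve FXR of needing its partner. In unsupplemented HeLa cells, both natural bile acids could be wrongly tabulated as SRC1 negatives, and PGC-1α could appear unresponsive even to the reference agonist. Insufficient endogenous RXR is the suspected cause.

**Transfection.** Wells of 96-well plates will contain 50 ng reporter, 5 ng VP16–FXR and 5 ng of one Gal4 fusion. The backbone makes separate Renilla DNA unnecessary.

**Calibration.** Both coactivators will be tested with 0, 1, 5 and 15 ng RXRα, made up to equal DNA mass with empty vector. This range brackets a provisional 5 ng dose taken from transactivation protocols. Treatments will be vehicle, obeticholic acid and lithocholic acid. Calibration is necessary because the supporting evidence covers only one cell line and two coactivator constructs, with no general effect size. The lowest dose yielding a distinct response across independent transfections will be locked for all comparisons.

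**Timing and outcome.** Dosing will occur 24 hours after transfection and measurement at 48 hours. Within each plasmid mix, the outcome is:

Fold change = (firefly/Renilla with ligand) / (firefly/Renilla with vehicle).

Vehicle ratios will be tabulated separately to expose any effect of RXR on baseline.

**Controls.** Induction must be lost when empty VP16 is substituted for the receptor fusion while RXR remains. A flat reference response will suspend negative calls for that coactivator and prompt a check of RXR before ligand quality or uptake. No transporter is planned, because these bile acids are unconjugated.

**Reporting.** Each coactivator will have its own column, labeled as recruitment with RXR present, since RXR may contribute contacts. Any mutants added later will receive the locked dose, and those losing signal will be assessed for dimerization using Gal4–RXR with VP16–FXR.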